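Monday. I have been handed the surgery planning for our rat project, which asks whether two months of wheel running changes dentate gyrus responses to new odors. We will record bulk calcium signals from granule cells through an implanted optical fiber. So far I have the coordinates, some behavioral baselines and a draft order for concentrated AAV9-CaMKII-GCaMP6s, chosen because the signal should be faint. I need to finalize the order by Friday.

Before I worry about brightness, I should ask what months of expression will do to these cells. They gate excitation entering the hippocampus, and in mice, loading them with GCaMP6s or jGCaMP8s can bring on generalized seizures. The evidence is sparse even there, and I don't know that it carries over to rats, but the cell type is the same. I could end up crediting exercise for an epileptic circuit.

So I am changing the order to GCaMP6f, which is much less likely to do this. Weaker responses are a price I can pay.

I'll try several dilutions in fiber-implanted rats for the whole study length and keep the weakest that works. Those rats and GFP controls get a day or two of EEG, EMG and video every week. Checking only at the start and end would skip the usual peak at weeks 6–8, and fibers may bring the onset forward to weeks 2–4.

Sedentary rats must be matched for time since injection. Any rat that seizes gets reported and analyzed separately.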